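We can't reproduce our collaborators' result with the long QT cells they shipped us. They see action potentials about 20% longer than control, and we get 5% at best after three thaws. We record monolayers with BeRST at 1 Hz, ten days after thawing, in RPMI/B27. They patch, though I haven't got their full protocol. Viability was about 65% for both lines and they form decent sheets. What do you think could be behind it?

My best bet is that the two assays are giving different answers from the same cells, and I'd change your recording solution first. RPMI contains only about 0.4 mM calcium and around 5.3 mM potassium, whereas patch solutions usually have 1.8 mM calcium. That alters the plateau currents and could compress the difference. Compare sister wells in RPMI and in Tyrode's with 1.8 mM calcium and 4 mM potassium, at 35 to 37 °C after 20 minutes of equilibration.

Next is the preparation. If they patch isolated cells, those are often more depolarised and depend more heavily on IKr, so a defect can look larger than in a coupled sheet. They may also record at room temperature or without pacing, and slow rates exaggerate many long QT phenotypes. Try 0.5 Hz if your sheets beat slowly enough, and confirm one-to-one capture in both lines. With some hERG variants, pacing itself may narrow the gap by pre-empting the late diastolic depolarisation from which spontaneous beats start. That's uncertain in sheets, but easy to check by recording each well unpaced first and comparing APD at similar cycle lengths.

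Age comes third, since ten days after thawing may be early, particularly if their cells were older or never frozen. Keep some wells until days 21 to 28. The matched viability and decent sheets make thaw damage unlikely. Do keep illumination low and brief, because phototoxicity can distort APD, and compare APD80 as well as APD90, which is noisy optically.

Before thawing again, ask for their solutions, temperature, paced or spontaneous rate, cell age, control line and absolute APDs for this lot. Those values are the quickest clue, as they show whether your mutant is short or your control is long. Then run one plate covering both solutions at two ages, with about six wells per line per condition, and genotype leftover cells to confirm the shipment.

If the gap stays small, challenge the cells with 100 nM isoprenaline for LQT1, 3 to 30 nM E-4031 for LQT2, or 10 µM mexiletine for LQT3, looking for preferential shortening in that last case. Failing that, have them patch vials from your lot, which will separate a cell problem from a method difference.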